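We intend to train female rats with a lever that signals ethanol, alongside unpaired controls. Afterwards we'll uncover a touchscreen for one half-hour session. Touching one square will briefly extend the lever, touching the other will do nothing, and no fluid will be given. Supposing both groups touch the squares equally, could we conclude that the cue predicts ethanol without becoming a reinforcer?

That conclusion would rest on a negative result from the animals' only attempt at an unfamiliar task. Whenever value is measured through a new action, indifference and an action not yet learned can look alike. Equal touching could mean that your lever is worthless to the rats, or that they are still working out the screen, so you risk underestimating the cue. You could claim only that no preference was detected that day.

The nose-poke version gives grounds for caution. There, an ethanol cue's reinforcing effect can be missing initially and surface in just some later sessions, possibly only among sign-trackers, which engage the lever during conditioning. Findings vary, with the delay coming from one laboratory and food cues commonly working straight away in others. Whether it extends to screens needs checking.

Give about four daily tests without ethanol, and plot touches on both squares for each day. Decide beforehand on corrected comparisons of preference in paired versus unpaired rats, and in sign-trackers versus other paired rats. You may let them explore an inert screen the day before, but masking by novelty is unproven and brief habituation guarantees nothing, so complete all four tests before interpreting a null.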